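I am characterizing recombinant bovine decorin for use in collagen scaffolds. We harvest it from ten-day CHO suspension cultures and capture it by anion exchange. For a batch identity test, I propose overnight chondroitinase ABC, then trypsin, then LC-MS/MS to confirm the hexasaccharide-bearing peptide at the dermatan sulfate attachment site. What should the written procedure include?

Above all, it should remove nucleic acids before the lyase is added. Dying cells release them, your capture step concentrates them, and they inhibit chondroitinase. A good batch could then yield mostly octasaccharide and look deficient in your test.

1. Desalt the captured material into 50 mM Tris-HCl, pH 8.0, containing 2 mM MgCl2 and 1 mM CaCl2.
2. Add benzonase and hold at 37 °C for two hours.
3. Inactivate it by heating, and rinse away the fragments on an ultrafilter.
4. Proceed with chondroitinase and trypsin.
5. Look for the peptide carrying 993.2809 + 379.1115n + 79.9568s Da, where s is the sulfate count and n covers zero to four additional disaccharides.

This advice is extrapolated from another cell type and protease, so qualify it on a split harvest, omitting benzonase from half. Total each remnant size over its charge states, adducts and sulfate losses. A shift toward hexasaccharide with benzonase points to inhibition. Harvests low in nucleic acid should give mainly hexasaccharide either way.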